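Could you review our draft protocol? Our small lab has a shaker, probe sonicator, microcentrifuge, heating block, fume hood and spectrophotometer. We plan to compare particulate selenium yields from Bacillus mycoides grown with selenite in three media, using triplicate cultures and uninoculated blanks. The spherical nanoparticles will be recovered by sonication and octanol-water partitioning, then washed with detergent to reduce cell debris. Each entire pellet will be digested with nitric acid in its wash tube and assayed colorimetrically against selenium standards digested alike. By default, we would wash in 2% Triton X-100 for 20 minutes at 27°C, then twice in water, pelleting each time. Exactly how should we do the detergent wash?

I need the wash to retain particulate selenium and leave nothing that distorts the assay. Triton at 27°C is mild and will leave some protein and wall material, possibly in different amounts for the three media. That would matter if I were weighing the pellets, but I am digesting them and measuring selenium. Selenium in residual protein should be tiny beside that in solid particles, so a harsher wash gains little. Elemental selenium will not appreciably dissolve in twenty minutes under these conditions, and aggregation would not change its mass.

Could I lose particles during pelleting? For a 100 nm sphere about four times as dense as water, Stokes' law gives roughly 0.3 mm per second at 16,000 g. That clears a microcentrifuge tube in a couple of minutes, and even 50 nm particles need under ten. Dilute Triton barely changes that picture. Particles stuck to the wall are also retained, since digestion takes place in the wash tube.

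Next I consider carryover, because organics can react with nitric acid and detergent can disturb colorimetry. One millilitre of 2% Triton contains about 20 mg. If I leave 50 microlitres at each step, two 1 mL water washes reduce the free detergent left with the pellet to a few micrograms. Even allowing for an adsorbed layer, that is trivial beside the acid, and the same washes remove residual octanol. Dissolved selenite is diluted about 8,000-fold across the three washes, on top of its removal during partitioning. The uninoculated blanks cover abiotic precipitation, and the standards share the digestion losses.

I see little risk that this wash will bias the comparison. I would keep it as drafted: 2% Triton X-100 for 20 minutes at 27°C, then two water washes, pelleting each time.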